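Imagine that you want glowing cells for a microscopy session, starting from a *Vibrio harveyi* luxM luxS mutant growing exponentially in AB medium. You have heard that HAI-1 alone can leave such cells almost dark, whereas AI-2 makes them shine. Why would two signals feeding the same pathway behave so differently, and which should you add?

The cause remains unsettled. In vitro, the two signals inhibit their respective receptor kinases about equally. Yet in at least one strain, HAI-1 elicits about a thousandth of AI-2's light, while roughly doubling the response to a little AI-2. Not every laboratory sees this, so ask your own cells. Give them vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both, and compare light per OD600 at the age you will image them. If HAI-1 is dim alone but strengthens AI-2, keep the bottle and use both for your slides.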